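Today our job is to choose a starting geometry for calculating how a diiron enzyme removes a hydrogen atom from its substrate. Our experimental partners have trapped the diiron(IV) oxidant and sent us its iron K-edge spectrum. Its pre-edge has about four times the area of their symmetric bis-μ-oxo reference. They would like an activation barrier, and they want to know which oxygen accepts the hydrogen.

Rush to put a terminal oxo in your model, and you may compute a barrier for an oxidant that isn't there. Make a closed core lopsided, and its calculated area can climb about fourfold, right into open-core territory. Reproducing the area therefore validates neither geometry. That estimate comes from very little modeling, so test it on your own site.

Ask your partners for EXAFS and Mössbauer data first. Are the irons similar and at least 3.2 Å apart? Start open. Are they sharply different and around 2.9 Å apart? Start distorted and closed. Then calculate your barrier.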